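Antibody added to stimulated endothelial cells to label a secreted protein traps that protein at its exit sites. Alone, this barely changes how often secretory granules fuse with one another, but with an actin-disrupting drug such fusion soars, and the drug gets the credit. A label can thus look harmless in controls while changing the outcome in cells that are already perturbed.

Consider a case from worm genetics.

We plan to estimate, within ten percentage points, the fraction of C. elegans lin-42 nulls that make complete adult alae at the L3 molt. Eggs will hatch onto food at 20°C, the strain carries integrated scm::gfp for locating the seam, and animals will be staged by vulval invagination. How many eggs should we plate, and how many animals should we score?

Any sample size assumes that the labelled animal represents the unlabelled one. A label that operates in the tissue being measured can change that tissue's behaviour, and more animals only make the altered value more precise. Here the reporter corresponds to the antibody, and the mutation to the drug. Marked wild types give no warning, having no precocious alae to lose. The direction, however, has to be known separately: this estimate would be far too low.

The scm::gfp reporter nearly abolishes precocious alae in lin-42 nulls, possibly because its many promoter copies tie up a necessary factor. Penetrance cannot be transferred between marked and unmarked strains without testing the reporter. Use the unmarked mutant, and record absent, partial and complete alae by DIC optics. Score about 100 animals, and plate more than 400 eggs, since roughly three quarters arrest as young larvae.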